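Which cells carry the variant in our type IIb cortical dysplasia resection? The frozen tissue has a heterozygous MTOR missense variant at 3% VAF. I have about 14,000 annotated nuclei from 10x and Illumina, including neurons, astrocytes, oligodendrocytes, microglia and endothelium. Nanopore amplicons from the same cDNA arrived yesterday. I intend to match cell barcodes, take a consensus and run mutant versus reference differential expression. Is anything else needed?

Yes, you need a stricter call set alongside that one, since your planned procedure can label implausibly many nuclei mutant however good the consensuses look.

Extract the barcode and UMI pairs that Illumina assigned to MTOR in your retained nuclei, and keep only long reads matching a pair. Genotype this subset and your full set separately, collapsing reads by UMI with base-quality weighting and then combining UMIs per nucleus. About 3–6% of genotyped nuclei should come out mutant. If you get several times that, raise the read and UMI support requirements and recheck.

Name carrier cell types from the strict subset only. Its error rate is not established, and fewer calls can look cleaner by chance, so report thinly covered types as unresolved. The full set is for differential expression within carrier types, provided the strict subset agrees in direction. Remember that reference-only nuclei include missed mutants.

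Do not automatically delete mutant microglia that survive strict calling. Whether microglia carry the variant in this disease is disputed, so check DNA first. Single nuclei are best, because sorted fractions can be impure.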